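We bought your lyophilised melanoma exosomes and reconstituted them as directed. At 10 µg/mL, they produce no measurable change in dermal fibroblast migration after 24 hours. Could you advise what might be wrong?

The likeliest problem is that the assay leaves little room to see an increase. Dermal fibroblasts migrate quickly in serum and can close a scratch within 24 hours. Try 0.5 to 1% EV-depleted serum, read at 6, 12 and 24 hours, and include 10 to 20 ng/mL PDGF-BB as a positive control. If that also fails to beat buffer, the assay or cells need attention, and earlier-passage fibroblasts are worth trying.

Dose and timing come next. On the same plate, test 10, 25 and 50 µg/mL with a 24 to 48 hour pretreatment and matched buffer volumes, since protein concentration is only a rough guide to vesicle dose.

If PDGF-BB works but the exosomes don't, they may have aggregated or lost activity during drying or storage. Mix gently, keep single-use aliquots at minus 80°C in low-binding tubes, and check particle size and count if you can. An unopened vial, ideally from another lot, is the best comparison.

Intact exosomes may also have no effect on migration in these cells. IL-6 secretion or alpha-SMA at 48 to 72 hours can reveal activation that this assay misses. If the repeat is negative, please send technical support the lot number, storage history and control results, and ask whether that lot has been tested for biological activity.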